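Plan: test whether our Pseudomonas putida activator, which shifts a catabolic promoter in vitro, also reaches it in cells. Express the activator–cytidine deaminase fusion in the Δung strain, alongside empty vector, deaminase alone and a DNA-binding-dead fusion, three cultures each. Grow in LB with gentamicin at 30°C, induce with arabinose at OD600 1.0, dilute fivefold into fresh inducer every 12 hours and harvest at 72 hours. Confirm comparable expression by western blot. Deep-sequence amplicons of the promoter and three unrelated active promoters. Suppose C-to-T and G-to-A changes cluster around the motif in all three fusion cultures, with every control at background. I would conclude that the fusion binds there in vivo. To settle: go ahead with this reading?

Our signal begins as a uracil made near wherever the fusion sits. Without Ung, that uracil largely escapes repair, and replication fixes it as C-to-T, or G-to-A if the other strand was hit. Six or so fivefold growth cycles give very roughly a dozen generations, enough to fix edits, and dilution preserves their frequency because they are inherited. A proofreading PCR enzyme might skip templates still carrying uracil, but that would shrink the signal rather than create a cluster. Likewise, LB could suppress a catabolic system or lack its effector, which would mainly trouble us if we saw nothing.

Could the edits arrive without binding? Many cytidine deaminases favour single-stranded DNA, so an open promoter or a run of favourable sequence could be a hotspot, including for deaminase clipped off the fusion. However, deaminase alone and the binding-dead fusion meet the same sequence at comparable expression and leave it at background. The working activator might open this promoter indirectly, but three other active promoters stay clean, and the edits centre on the motif in DNA we already know it binds in vitro. Direct recruitment explains that much more simply.

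Next we ask whether growth or sequencing could manufacture the pattern. An early mutant could expand over 72 hours, but we would hardly expect clustered, deaminase-type changes in all three fusion cultures and no controls. Selection could still alter their frequencies, so these are not a measure of occupancy. Heat-induced deamination and polymerase errors would affect the control amplicons equally. Finally, an induced fusion may occupy sites that the native protein rarely does, but our conclusion concerns the fusion and claims neither native occupancy nor activation.

The risk of a false positive looks low, and I am confident in the reading. We should go ahead and conclude that the fusion binds this promoter in vivo under these conditions.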